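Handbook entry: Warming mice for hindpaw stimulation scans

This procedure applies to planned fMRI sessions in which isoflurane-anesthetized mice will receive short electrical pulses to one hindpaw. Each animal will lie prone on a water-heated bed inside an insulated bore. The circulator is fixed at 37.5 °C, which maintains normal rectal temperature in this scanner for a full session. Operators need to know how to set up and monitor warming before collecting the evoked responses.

1. Confirm the usual 37.5 °C setting. Hidden hot spots under the belly arise when a cradle needs much hotter water to sustain core temperature. A floor supplied at or below about 38 °C cannot heat skin into the noxious range.
2. Let the bed warm before positioning the mouse, so that it does not lose heat to a cold surface.
3. Insert the rectal probe and wait for a steady, normal reading, since anesthesia impairs temperature regulation.
4. Scan with ordinary floor heating and rectal monitoring. This water temperature calls for no additional probes or equipment.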